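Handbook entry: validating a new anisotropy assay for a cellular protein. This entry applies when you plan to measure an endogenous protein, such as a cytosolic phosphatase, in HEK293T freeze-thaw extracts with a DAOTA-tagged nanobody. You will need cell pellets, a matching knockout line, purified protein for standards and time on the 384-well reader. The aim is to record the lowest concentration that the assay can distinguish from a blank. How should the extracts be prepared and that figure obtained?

Centrifugation alone leaves these extracts with high background anisotropy. A warm nuclease incubation reduces it, so do this before recording a limit or suspecting the reader.

1. Resuspend 1.5 × 10^7 cells in 300 µL PBS at pH 7.2 with 5 mM MgCl2, Triton X-100 and protease inhibitors, then freeze and thaw three times. The enzyme needs magnesium, and the inhibitors help protect the target.
2. On the first run, divide the lysate equally among tubes A, B and C. Using one lysate keeps differences between preparations out of the comparison.
3. Add UltraNuclease to C at 2 µL per 10^7 cells. It digests DNA and RNA, the probable source of the excess background.
4. Leave A on ice, and incubate B and C for 1.5 hours at 37 °C. Tube B is needed because warmth may itself degrade or precipitate interfering material. Do not shorten or cool this step without testing the change.
5. Centrifuge all tubes at 20,000 × g and 4 °C for 20 minutes, and keep the supernatants, so that debris stays out of the wells.
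6. Read each, and plain buffer, with an irrelevant DAOTA nanobody. This reveals background independently of target binding. Expect C to fall below A without necessarily matching buffer.
7. Interpret the pattern. A decrease in C alone implicates nucleic acids, whereas equal decreases in B and C implicate the incubation. If all remain high, look for failed digestion, other sources of viscosity, optical background or nonspecific binding. If buffer is equally high, check the optics, plate and probe first.
8. Compare target levels in A and C from wild-type cells by immunoblot, since protein lost during warming would be underestimated.
9. Prepare blanks and standards in fully treated knockout extract at the same concentration as the samples, so that they share any remaining background. Record the concentration corresponding to the blank mean plus three standard deviations as the detection limit.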